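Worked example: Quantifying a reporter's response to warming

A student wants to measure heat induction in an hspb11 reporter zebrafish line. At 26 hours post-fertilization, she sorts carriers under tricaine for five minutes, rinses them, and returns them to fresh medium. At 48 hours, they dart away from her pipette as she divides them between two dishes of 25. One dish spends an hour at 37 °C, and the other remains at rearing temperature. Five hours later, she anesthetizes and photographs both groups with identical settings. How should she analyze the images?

With this reporter, the timing of anesthesia decides whether a simple comparison is valid. Mild warming appears to induce it by increasing muscle activity. Embryos that lie in tricaine during the heating hour cannot respond in that way, and they end up no brighter than controls. Such an experiment has to be repeated with embryos that are free to move.

Here, the sorting dose was washed out almost a day before heating, and the embryos were swimming when treatment began. The second dose served only to hold them for the camera. Neither overlapped with induction, so the student can use the standard two-group analysis.

1. Check the images for a consistent side view, good focus and unsaturated pixels. Apply the same exclusion rules to both groups, preferably with their labels hidden.

2. Outline an equivalent stretch of trunk in every embryo, using fixed landmarks such as the ends of the yolk extension. Muscle and notochord can share one outline.

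3. Record the mean intensity inside the outline and subtract that of a nearby empty area. This gives one corrected value per embryo.

4. Average the corrected values within each group, and calculate fold induction as the heated mean divided by the unheated mean.

5. Plot all the individual values and attach a confidence interval to the ratio. One way is to resample embryos with replacement within each group, recalculate the ratio a few thousand times, and take the middle 95% of the results. An interval wholly above one supports induction in this batch.

6. Report the ratio with the embryonic stage, the temperature and length of heating, the delay before imaging, and the times of anesthesia.

The result answers her question about how much this treatment raises fluorescence in this line. As with any embryo experiment, repeating it with independent clutches will show how reproducible the value is.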